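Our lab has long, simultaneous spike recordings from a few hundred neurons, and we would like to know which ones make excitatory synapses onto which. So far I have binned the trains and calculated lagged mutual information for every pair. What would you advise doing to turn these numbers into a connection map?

Predictable silence carries information just as predictable firing does. Many of your strongest pairs may thus be anticorrelated and unconnected, even between excitatory cells, and switching to transfer entropy won't help.

First settle the lag, since a wrong one can turn genuine synapses negative. If timing is sharp and latencies vary, use roughly 1 ms bins to locate each pair's cross-correlation peak.

Next comes the main gain: divide your top scorers by their correlation's sign at that lag, and drop the negatives before thresholding.

Finally, rehearse on simulated recordings, because these steps haven't been tested together.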